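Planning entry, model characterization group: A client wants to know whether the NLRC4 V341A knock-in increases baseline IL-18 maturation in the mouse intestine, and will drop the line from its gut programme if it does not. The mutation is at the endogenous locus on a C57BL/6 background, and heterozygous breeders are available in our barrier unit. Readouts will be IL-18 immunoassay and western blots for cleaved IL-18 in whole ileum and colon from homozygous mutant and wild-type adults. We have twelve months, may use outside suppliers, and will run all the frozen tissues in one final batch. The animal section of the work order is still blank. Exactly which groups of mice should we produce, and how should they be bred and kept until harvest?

The natural design is to intercross heterozygotes and compare homozygous mutant and wild-type littermates in the barrier unit. This controls background, maternal effects and cage flora. Since a negative result ends the programme, however, it matters whether that comparison could look flat even though the mutation promotes intestinal IL-18 maturation.

The untested assumption is that a barrier-housed wild-type gut provides a quiet baseline. Barrier mice still carry commensals, which raise epithelial IL-18 production and can stimulate its cleavage through several inflammasomes. A modest, ligand-independent contribution from V341A could be lost against that background in whole tissue. Littermates equalize microbial stimulation without removing it, and larger groups help little if processing is already near its limit. Germ-free animals remove that input. They cannot replace colonized animals, because the mutant protein might instead need microbial stimulation to show its effect. Both conditions are therefore needed.

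Timing determines when to commit. All tissues are assayed in one final batch, so a negative barrier result would arrive too late to prompt rederivation. Outsourced rederivation, one intercross and growth to adulthood should take roughly eight to ten months, which fits if started immediately. Antibiotics would leave residual organisms and have their own epithelial effects.

Other concerns need no additions. The blot distinguishes cleaved IL-18 from precursor, the endogenous locus avoids overexpression, and heterozygous experimental groups would not answer the client's question.

Produce four groups: homozygous V341A and wild-type littermates, each barrier-housed and germ-free, about ten per group, sex-balanced, from heterozygous intercrosses. Commission germ-free rederivation now, keeping that colony in sterility-monitored isolators until harvest. Co-house genotypes and collect at 8–12 weeks. Microbial masking is a plausible, unproven risk, but sufficient to justify dropping the line only if neither condition shows an increase.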